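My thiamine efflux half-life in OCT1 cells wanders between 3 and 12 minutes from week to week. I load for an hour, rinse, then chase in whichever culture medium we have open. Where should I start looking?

Start with the chase medium. Media differ in thiamine (roughly 12 µM in DMEM, 3 µM in RPMI and 1 µM in F-12), choline and other cations, which can alter exchange and reuptake of label. Some OCT1 substrates slow efflux even well below their uptake Km, possibly by blocking from inside, so a richer medium could shift your half-life either way. Switch to HBSS with 10 mM HEPES, pH 7.4, at 37 °C.

If the half-life still wanders, check these in order:

1. Temperature and pH may be drifting. Opened bicarbonate media turn alkaline and plates cool quickly, so use fresh, prewarmed buffer and a heated block.
2. An hour's loading lets cells trap thiamine as its pyrophosphate. Load for 5 to 10 minutes in thiamine-free buffer, and fit a plateau rather than forcing the decay to zero.
3. Rinsing may be losing variable amounts of label. Use three quick ice-cold rinses and take time zero afterwards.
4. OCT1 expression may vary with passage and confluence. Standardise both, and include a short uptake control each week.

The quickest test is to load one plate and chase in buffer and each of your usual media side by side, in triplicate, sampling at 0, 1, 2, 5, 10, 20 and 30 minutes. If that reproduces the spread, you have your cause. Include empty-vector cells to see how much endogenous thiamine transporters contribute, and check your notebook for which media went with the fast and slow weeks.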